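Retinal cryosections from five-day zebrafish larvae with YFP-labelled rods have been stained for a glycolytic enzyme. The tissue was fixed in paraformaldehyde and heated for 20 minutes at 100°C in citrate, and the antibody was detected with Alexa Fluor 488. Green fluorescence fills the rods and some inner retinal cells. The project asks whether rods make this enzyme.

**Do these images establish rod expression?** No, it remains undetermined. Although hot citrate can extinguish GFP, YFP may persist and supply the whole rod signal.

**Would lithium borohydride solve that?** YFP can outlast it as well. Experience differs between labs, so compare treated, unstained reporter sections with treated non-transgenic siblings at the staining exposure. Reserve green unless they match.

**What would settle the question?** Restain fresh sections using Alexa Fluor 647. With a validated antibody, accept far-red rod labelling that vanishes when the primary is omitted in the same line.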